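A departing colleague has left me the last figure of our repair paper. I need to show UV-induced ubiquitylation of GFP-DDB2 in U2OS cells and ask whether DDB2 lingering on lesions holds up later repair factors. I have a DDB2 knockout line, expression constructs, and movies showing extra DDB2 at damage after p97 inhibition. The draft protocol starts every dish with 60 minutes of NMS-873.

What state will the cells be in when the lamp comes on? They will have spent an hour accumulating conjugates, probably at the expense of free ubiquitin. That could suppress the UV burst by more than trapping makes up for. Swapping in MG132 carries the same risk. The movies do not reassure me, since DDB2 can pile up while being less modified.

So my main experiment gets no drug. I will give 30 J/m² UV-C and sample at 5, 15 and 30 minutes to find the peak. Denaturing lysis and nuclease digestion will come before the GFP pulldown.

Published experience is mixed, and depletion is only an inference, so I should test this myself. At the peak time I will compare vehicle, the inherited pretreatment, and drug added just after UV. The last option is sensible but untested, and it must beat vehicle to stay. Every treatment needs a mock-irradiated dish.

My readout will be ubiquitin over recovered GFP-DDB2, scaled so that mock-irradiated vehicle equals one. I will also look at XPC ubiquitylation and free ubiquitin. If both drop, a general shortage becomes more convincing.

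For the lingering question, I need something more selective than the drug. I will rescue the knockout with either wild-type DDB2 or DDB2 missing its first 40 residues. The deletion should remove detectable UV-induced ubiquitylation and lengthen residence by roughly a third, so my imaging must resolve a modest change. First I must confirm that it assembles the ligase and still supports XPC modification.

Then I will measure XPC and TFIIH recruitment in both rescues, with and without inhibitor. If the drug lowers recruitment in the mutant without changing DDB2 accumulation, it is doing something beyond retaining DDB2, possibly suppressing XPC ubiquitylation. The bare knockout cannot settle this, because it loses that modification too.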